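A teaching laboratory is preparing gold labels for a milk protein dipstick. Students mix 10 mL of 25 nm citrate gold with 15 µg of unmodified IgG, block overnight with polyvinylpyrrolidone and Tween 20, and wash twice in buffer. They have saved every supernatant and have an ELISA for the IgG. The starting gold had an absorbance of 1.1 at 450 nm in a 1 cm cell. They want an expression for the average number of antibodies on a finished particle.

Most people would subtract the unbound antibody from the amount added and divide by the number of particles. That is correct here, as following the protein through the preparation shows.

Adsorption becomes a concern when gold is subsequently left overnight in excess PEG-thiol. The thiol probably displaces protein, which can fall below detection, whereas a sulfur-terminated PEG linker preserves roughly half the input. Evidence for that loss differs among laboratories, and anyone using thiols should check supernatants before and after backfilling. Neither polyvinylpyrrolidone nor Tween 20 contains a thiol, so these students need no linker and can proceed normally.

1. Count the particles. Absorbance equals the extinction coefficient times path length times concentration. With a coefficient of about 1.1 × 10⁹ M⁻¹ cm⁻¹, the gold is 1 nM, so 10 mL contains 10 pmol of particles.

2. Count the input. At 150,000 g/mol, 15 µg of IgG is 100 pmol. The answer therefore cannot exceed ten antibodies per particle.

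3. Count what was removed. Measure each supernatant, including both washes, by ELISA against standards in the matching buffer. Multiply each concentration by its volume, and add these amounts to obtain the free mass.

4. Apply conservation of mass. Antibody ends up in the liquid, on the gold or on the tube. Run a gold-free tube to confirm that wall losses are small. The bound mass is then the input mass minus the free mass.

5. Convert to a ratio. Antibodies per particle = [(input mass − free mass) / IgG molar mass] / moles of particles. For these quantities, this simplifies to (15 − free mass in µg) / 1.5.

The supernatants should be colorless, because unpelleted gold would carry bound antibody into the free fraction. Finally, the ratio counts antibodies regardless of orientation, so the students should confirm activity by running dipsticks with and without milk protein.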